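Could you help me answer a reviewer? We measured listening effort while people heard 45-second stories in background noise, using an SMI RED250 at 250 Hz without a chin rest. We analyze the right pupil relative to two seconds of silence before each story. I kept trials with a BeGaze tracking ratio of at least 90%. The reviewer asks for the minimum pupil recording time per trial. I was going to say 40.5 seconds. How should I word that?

Your cutoff cannot support that number. SMI's ratio leaves blinks unpenalized, and there seems to be no limit on how long a labeled blink can last. A fifteen-second dropout could be hiding in a trial you kept.

Export the raw timestamps, diameters and events. Before filling or smoothing anything, count right-eye samples with a positive diameter outside labeled blinks. Divide by 250 for measured seconds, then by 45 for coverage. Drop trials containing a blink over 5,000 ms, and look for low coverage among the rest. In the silent baseline, require 200 valid samples and no blink over 500 ms. Then cut 100 ms on either side of blinks, finish cleaning, and recount for usable seconds.

Give the reviewer the median and minimum of both times, plus the exclusions per rule. You may lose a sizable share of trials.

The typical error is not well established, so plot coverage against your ratios, inspect both eyes' traces where they diverge, and tune these limits to your data.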